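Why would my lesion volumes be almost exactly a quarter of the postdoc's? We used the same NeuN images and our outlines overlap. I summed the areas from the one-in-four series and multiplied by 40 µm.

You've almost certainly left out the sampling interval. In a one-in-four series, each measured section stands for itself and the three you skipped, so the distance between measured sections is 4 × 40 µm, or 160 µm. Multiplying by 40 µm gives only the volume within the sections you measured, which is a quarter of the total.

The Cavalieri estimate is the summed area multiplied by that spacing. With areas in mm², multiply by 0.16 mm, so a summed area of 10 mm² gives 1.6 mm³ rather than 0.4 mm³. Use the thickness set on the microtome, since sections shrink after mounting. Your existing volumes just need multiplying by four, and there's no need to redraw anything.

To confirm it, compare your summed area with the postdoc's for one rat. If they match, the multiplier is the whole explanation. If they also differ fourfold, check the image calibration, because a twofold error in pixel width produces a fourfold error in area.

When you update the spreadsheet, give thickness and sampling interval their own columns, and fill in any lost sections with the mean of their neighbours' areas.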